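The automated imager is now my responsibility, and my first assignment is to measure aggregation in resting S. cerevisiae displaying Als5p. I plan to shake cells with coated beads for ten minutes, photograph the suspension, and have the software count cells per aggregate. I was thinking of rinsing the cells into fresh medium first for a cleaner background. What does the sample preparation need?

That rinse means a spin, and one spin with gentle resuspension increases both initial aggregation and adhesion in Als5p yeast about 1.7-fold. The change is in the sample, so switching to a camera won't remove it. I would be counting aggregates that I had partly created.

I'll buffer the selective galactose medium with 50 mM MOPS at pH 5.5 from the start, and handle background with an image of cell-free medium. My resting samples will be pipetted gently from flask to beads and imaged without ever being centrifuged.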